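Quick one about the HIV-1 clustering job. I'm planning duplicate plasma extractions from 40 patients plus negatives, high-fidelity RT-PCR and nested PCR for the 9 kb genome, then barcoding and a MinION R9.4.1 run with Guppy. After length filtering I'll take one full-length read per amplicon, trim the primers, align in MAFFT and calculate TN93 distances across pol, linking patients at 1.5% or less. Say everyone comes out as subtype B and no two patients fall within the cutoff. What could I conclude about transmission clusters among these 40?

The 1.5% TN93 cutoff was developed on Sanger consensus sequences of pol. It relies on sequencing error being far below the threshold, so that nearly every mismatch reflects viral divergence. A single R9.4.1 read lacks that property, with an error rate of roughly 3–8%, depending on the Guppy model. High-fidelity PCR cannot help, because these errors arise during sequencing.

Could alignment rescue the comparison? Many errors are indels, which TN93 ignores, but substitutions alone would need to stay below about 0.75% per read for even identical viruses to link. At a rough 1.5–3% per read, identical templates would appear about 3–6% apart. Subtyping tolerates this noise because it draws on larger differences across many sites, and clean negatives say nothing about read accuracy.

Nothing can therefore be concluded about clusters, although subtype B is credible. An absence of links is expected even if direct transmission pairs are present, and each patient's own duplicates would almost certainly miss the cutoff too. Instead, build a polished consensus from around 100 or more reads per amplicon, check homopolymer frameshifts, confirm that duplicates agree well within 1.5%, and recalculate the distances. The same run should supply the necessary reads.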